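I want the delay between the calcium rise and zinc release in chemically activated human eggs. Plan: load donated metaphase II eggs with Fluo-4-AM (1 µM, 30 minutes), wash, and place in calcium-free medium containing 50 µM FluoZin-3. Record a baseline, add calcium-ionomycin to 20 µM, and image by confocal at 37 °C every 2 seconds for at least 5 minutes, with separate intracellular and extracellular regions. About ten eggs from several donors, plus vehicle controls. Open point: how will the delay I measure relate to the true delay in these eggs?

Your two dyes share essentially the same green channel, so only location separates calcium from zinc. If light from the egg spilled into the outer region, it would create an apparent zinc onset simultaneous with calcium. With confocal sectioning at the equator of such a large cell and a ring drawn clear of its edge, spill should be small beside the burst from 50 µM FluoZin-3. An egg imaged without FluoZin-3 would confirm that.

The reporters could also lag differently. Both bind their ions much faster than you sample, and light Fluo-4 loading should buffer a large ionomycin response only modestly. Zinc must travel outwards, mostly bound to dye, but diffusion over 10–20 µm takes roughly a second or less, perhaps somewhat longer through the zona. That matters only if the true delay is itself around one frame.

You might also worry that ionomycin and its accompanying calcium produce an artificial zinc signal. However, the added calcium is only tens of micromolar, to which FluoZin-3 responds very little, and contaminating zinc would brighten the whole bath instead of spreading from the egg. Ionomycin can carry zinc, but free cytosolic zinc is too scarce to readily mimic a vesicular burst. It does bypass sperm signalling, but it drives calcium-dependent exocytosis, and chemical activation is what you are asking about.

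Your measured delay should therefore track the true delay in these eggs to within roughly one or two frames, with a slight upward bias from diffusion. Expect calcium first, with zinc following closely, probably within seconds. Compare onsets within each egg, which removes most of the mixing delay, and use cortical and adjacent outer regions with a distant bath region for background. Report same-frame onsets as unresolved at 2-second sampling, and don't assume the figure applies to fertilisation.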